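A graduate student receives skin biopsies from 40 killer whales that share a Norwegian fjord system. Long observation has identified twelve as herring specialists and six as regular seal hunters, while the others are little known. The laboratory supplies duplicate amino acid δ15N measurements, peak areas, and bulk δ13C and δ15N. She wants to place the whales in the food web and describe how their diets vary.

**Question 1. How should she estimate trophic position?**

She should plot duplicate disagreement against peak area and reject peaks below the size where agreement deteriorates. She then uses proline and phenylalanine:

TP = 1 + (Pro − Phe − 3.1)/4.5.

Here 3.1‰ is the offset in primary producers and 4.5‰ is the enrichment per step. The familiar glutamic acid equation assumes that Glu − Phe grows by 7.6‰ per step. It grows less in killer whales, leaving them about two levels too low. Pooling amino acids or using two enrichment factors does not cure this.

**Question 2. What must she establish before believing the answers?**

Above all, the formula must recover known diets in her species and tissue. It is credible for Norwegian killer whale skin, but lacks support from controlled feeding, has mixed success elsewhere and can misrank species. For her eighteen reference whales, she weights each prey's TP by its dietary share, sums the results and adds one. Estimates far from those targets should not be trusted.

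She then calculates SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, with sPro and sPhe representing analytical standard deviations. This approaches 1.5 levels near TP 4. She compares animals only within one population and tissue, where much of the error is common to all. Every whale gets the same enrichment factor, and a rerun with the retrospectively fitted 5.5‰ serves only as a sensitivity check.

**Question 3. How can she explore smaller dietary differences?**

Neither TP nor skin threonine dependably reveals occasional seal eating. She should cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, choosing Euclidean distance and complete linkage. Her reference whales identify the clusters, which reflect recent months and will misplace some individuals.

If one group has high phenylalanine, she should regress phenylalanine plus lysine against each bulk isotope. Tight relationships point to baseline differences. Loose ones, in whales sharing these fjords, favor enrichment through diet.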